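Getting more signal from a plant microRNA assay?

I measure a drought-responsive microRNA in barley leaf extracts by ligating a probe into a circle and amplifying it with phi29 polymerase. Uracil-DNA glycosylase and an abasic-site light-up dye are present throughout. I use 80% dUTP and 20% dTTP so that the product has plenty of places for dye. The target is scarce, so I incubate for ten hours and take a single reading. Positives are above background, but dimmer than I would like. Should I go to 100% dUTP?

Try going down to about 1%. Plenty of uracil buys a fast start, but that lead lasts only on the order of 100 minutes. Over ten hours, a mix with less than roughly 2% dUTP is likely to give more light.

More sites need not mean more fluorescence. Random incorporation puts uracils in clusters, where dyes can quench each other and disrupt the duplex they need for full brightness. This is a likely explanation only, and exhausted dye or hindered synthesis could play a part.

First, commit to your readout time and optimize at that time. A quick one-hour comparison would probably endorse 100% and send you the wrong way.

Second, split one positive ligation among mixes with dUTP making up 0, 0.5, 1, 2, 10 and 100% of the combined dUTP and dTTP. Add your 80% mix as a benchmark. The combined concentration must be identical in all of them. Reasonable starting conditions are 1 mM combined, 1 mM each of dATP, dCTP and dGTP, 50 µM dye and 20 U/mL glycosylase, at 37 °C.

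Third, work out how far the dye can stretch. Multiply the dUTP fraction by the amount of the combined pool consumed. Complete consumption of 1 mM at 80% would offer 800 µM of sites to just 50 µM dye. The two balance at 5%, which is a stoichiometric guide and no guarantee of a threshold.

Fourth, collect a time course over all ten hours, deduct the zero-dUTP signal, and compare the endpoints.

Finally, see whether the low-dUTP traces are still growing when the others have plateaued. Continue the dilution series if 0.5% is best, then confirm the top mix and the adjacent ones with replicates.

Support for this behavior across templates and dyes is thin, so your benchmark must tell you how much you gain. Recheck after switching circle, enzyme or dye, or altering nucleotide levels.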